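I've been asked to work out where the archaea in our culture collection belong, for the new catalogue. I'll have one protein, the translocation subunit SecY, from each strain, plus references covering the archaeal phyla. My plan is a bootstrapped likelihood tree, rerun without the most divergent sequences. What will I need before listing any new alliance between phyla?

I'll need more than SecY. With eukaryotic RPB1, slow sequences can cluster unexpectedly, earn high support and outlast the pruning of long branches. That is another protein in another domain, but my tree is also deep and built on one gene, so I should check here. My rerun can't certify kinship.

For any surprise, I'll examine other proteins in which those archaea aren't unusually slow, looking for the same alliance and for shared derived indels. Alliances confirmed that way go into the catalogue. I'll enter the rest as unresolved by SecY.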